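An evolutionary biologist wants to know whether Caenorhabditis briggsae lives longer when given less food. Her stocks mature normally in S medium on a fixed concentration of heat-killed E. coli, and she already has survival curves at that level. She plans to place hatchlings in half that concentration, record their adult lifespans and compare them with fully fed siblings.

An adult lifespan exists only if a larva matures. Let R be the ration and T the minimum for maturation. Healthy stocks establish only R/T ≥ 1, whereas halving requires R/T ≥ 2. In C. elegans, limited evidence suggests that R/T can be around thirty with live food yet below two with heat-killed food, so halving can produce arrested dauers. Her species' margin is unknown. She should therefore rear larvae at R, then wash and split them as adults, unless a week's pilot shows that nearly all mature at R/2.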